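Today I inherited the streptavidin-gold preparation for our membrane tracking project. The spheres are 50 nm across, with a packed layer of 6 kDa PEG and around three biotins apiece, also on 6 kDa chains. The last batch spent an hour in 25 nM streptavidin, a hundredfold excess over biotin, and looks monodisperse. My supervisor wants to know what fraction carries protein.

A small end group is mostly buried when its chain is no longer than its densely packed neighbours. Our association constant k could therefore be just 10²–10³ M⁻¹s⁻¹. Using f = 1 − exp(−kCt), with C = 25 nM and t = 3,600 s, I get roughly 1–9% occupancy. Most spheres could be empty despite the excess and the tidy sizing. That range comes from limited evidence on other coatings, so I need a measurement.

My priority is a new batch with 3 kDa background beneath the 6 kDa tethers. I will feed it slowly into stirred streptavidin at 25, 250 and 2,500 nM, looking for an activity plateau as my reference.

I will wash old and new batches, match their concentrations, and record initial capture on biotin glass, minus a blocked control. I must stay well below the transport limit. Assuming proportional capture, mean loading m is at most 3 × (rate/reference rate), and the fraction carrying protein is 1 − exp(−m). Future preparations get the shorter background.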